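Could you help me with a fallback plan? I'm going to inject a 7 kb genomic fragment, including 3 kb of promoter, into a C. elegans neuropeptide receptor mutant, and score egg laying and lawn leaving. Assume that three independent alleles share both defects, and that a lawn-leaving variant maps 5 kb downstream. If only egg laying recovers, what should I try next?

Rescue of one function without the other, together with a variant outside the gene, would suggest control from a distance. It is tempting just to add the mapped piece, but crosses cannot reveal an essential element that both parents share. Your downstream site could be one of several requirements, so an extended fragment, or even a whole fosmid, might fail again and leave you doubting a good gene.

Don't let the interval decide where the DNA ends. Go straight to overlapping fosmids with 25–40 kb on both sides, upstream included. Those distances rest on a single locus, exp-1, where the extra DNA probably adds enhancers or prevents silencing, so test whether yours behaves similarly. Inject about 10 ng/µL of each with a fluorescent marker, alongside each fosmid alone, your short fragment and the marker alone. Assay three lines per mixture three times each. If only the combination restores lawn leaving, cut back each flank to locate what it needs.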